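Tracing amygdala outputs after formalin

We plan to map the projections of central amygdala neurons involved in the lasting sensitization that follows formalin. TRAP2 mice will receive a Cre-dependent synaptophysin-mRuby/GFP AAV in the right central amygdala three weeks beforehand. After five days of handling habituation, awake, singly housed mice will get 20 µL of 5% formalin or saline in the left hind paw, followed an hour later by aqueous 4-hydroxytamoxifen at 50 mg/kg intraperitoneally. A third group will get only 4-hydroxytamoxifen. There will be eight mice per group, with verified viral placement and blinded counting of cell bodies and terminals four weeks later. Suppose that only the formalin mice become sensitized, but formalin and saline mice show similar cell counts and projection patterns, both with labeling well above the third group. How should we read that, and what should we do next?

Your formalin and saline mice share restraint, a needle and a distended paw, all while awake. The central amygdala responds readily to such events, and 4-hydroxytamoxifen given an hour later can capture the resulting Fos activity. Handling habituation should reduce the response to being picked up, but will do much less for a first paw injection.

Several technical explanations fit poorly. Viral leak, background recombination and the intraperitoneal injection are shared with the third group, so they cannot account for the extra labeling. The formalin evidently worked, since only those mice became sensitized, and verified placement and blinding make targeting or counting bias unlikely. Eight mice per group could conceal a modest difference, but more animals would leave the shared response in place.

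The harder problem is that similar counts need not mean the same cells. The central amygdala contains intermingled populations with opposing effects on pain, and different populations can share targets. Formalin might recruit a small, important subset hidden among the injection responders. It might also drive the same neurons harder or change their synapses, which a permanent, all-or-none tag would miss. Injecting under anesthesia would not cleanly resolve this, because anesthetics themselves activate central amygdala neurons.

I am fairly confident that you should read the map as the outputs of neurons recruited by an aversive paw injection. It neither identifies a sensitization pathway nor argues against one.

What separates the two responses, if both begin with the same needle? Their duration should. Restraint and puncture are over in moments, whereas inflammation and sensitization continue for hours. At one hour, CreER induced by the procedure is probably still available in both groups, so the drug risks permanently tagging those cells and burying any formalin population among them. Waiting should let that shared signal fade while neurons under continuing drive keep making CreER. It would lose some cells active only during acute pain, but lasting sensitization is your target.

I would repeat the experiment with the same aqueous 4-hydroxytamoxifen given about five hours after the paw injection. That is a starting point rather than a known optimum, so first compare two and five hours in a small set of formalin and saline mice, alongside mice given only the drug. Look for the delay at which saline labeling approaches that baseline while formalin labeling stays high, even if it tags fewer cells overall. Then map the projections at that delay.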